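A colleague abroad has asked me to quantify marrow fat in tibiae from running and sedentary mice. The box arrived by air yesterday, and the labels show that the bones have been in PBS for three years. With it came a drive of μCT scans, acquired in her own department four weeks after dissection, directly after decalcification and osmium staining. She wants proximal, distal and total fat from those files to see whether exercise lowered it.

Ordinarily I would threshold every bone, and the weakness of doing so is that it treats escaped marrow as fat that never existed. That matters when tibiae have split at the proximal shaft, as can happen after years in storage and a flight, although neither is a confirmed cause. Proximal and total readings then fall while distal readings look fine.

The dates settle it here. These images were made at four weeks, before the long wait and the journey. Nothing that has since happened in the tubes can alter them. I have scans of routinely handled bones, and no reason to discard any or treat their values as minimums on account of that box.

I'll go ahead with the standard analysis. With groups masked, I'll outline the marrow cavity, taking proximal as growth plate to tibia-fibula junction and distal as everything below. One osmium threshold will serve for all scans. Voxel count times voxel volume gives fat volume, and dividing by marrow volume and multiplying by 100 gives the percentage. Then I'll compare runners with sedentary mice for each region and the total.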